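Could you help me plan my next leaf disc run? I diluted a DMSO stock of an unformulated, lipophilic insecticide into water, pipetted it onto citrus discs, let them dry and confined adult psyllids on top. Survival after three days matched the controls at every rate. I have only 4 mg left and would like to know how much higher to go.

Hold your rates steady and add 0.01% Tween-80 to the water for every treatment and control, keeping DMSO near 0.1% throughout. Without surfactant, even a heavy deposit of an active compound can do nothing, probably because it spreads and transfers poorly on wax. Going higher could simply waste your supply.

Count intoxicated and dead adults separately at 24, 48 and 72 hours, since residues may need two days to kill. Few compounds have been examined this way, so include matching surfactant-free discs with their own controls to see whether yours benefits.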